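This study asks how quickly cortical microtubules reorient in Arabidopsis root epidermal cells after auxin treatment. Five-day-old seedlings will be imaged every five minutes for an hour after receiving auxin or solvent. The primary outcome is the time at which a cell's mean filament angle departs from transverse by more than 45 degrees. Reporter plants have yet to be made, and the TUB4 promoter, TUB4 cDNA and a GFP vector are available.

Most people would begin by expressing wild-type GFP-TUB4 from its own promoter. That fusion labels shoot microtubules but remains cytosolic in roots, so our software would be assigning angles to haze. Extra transformants are unlikely to solve this, and 35S expression impairs growth and survival.

We will therefore replace Thr166, counted from tubulin's first methionine, with alanine, which strongly promotes incorporation in roots. GFP will sit at the N-terminus, with about 1.5 kb of TUB4 promoter driving expression.

Before any angles are analysed, a line must pass three checks.

1. Among about ten independent lines, it must show distinct root epidermal filaments over low background. We will score filament crossings divided by transect length, alongside a wild-type fusion.
2. Its GFP peaks must match anti-tubulin staining.
3. Its root elongation, skewing and cell-file twisting must resemble those of untransformed seedlings, since normal growth has been reported only qualitatively.

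We will then compare reorientation times between treatments, treating roots as replicates. Because T166A is not known to preserve normal dynamics, we will confirm the timing with an independent marker.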